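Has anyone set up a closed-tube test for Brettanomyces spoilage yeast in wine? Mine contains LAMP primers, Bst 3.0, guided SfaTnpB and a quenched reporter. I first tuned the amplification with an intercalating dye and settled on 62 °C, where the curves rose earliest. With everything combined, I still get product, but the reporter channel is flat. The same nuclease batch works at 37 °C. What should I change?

You are probably running about 15 °C too warm. The dye told you where DNA accumulates fastest, but your readout needs active nuclease and very little DNA, because each triggered enzyme cleaves many reporters. Even 55 °C, which SfaTnpB withstands by itself, is likely too hot for the combination.

Set up full reactions at two-degree intervals between 42 and 54 °C, each with roughly 1,000 target copies and a water control. Go by the reporter's rise over that control, and keep bright conditions even if a gel looks empty.

Next, see whether adding primers, polymerase or both slows cleavage on a constant amount of heat-inactivated amplicon. If so, try cutting primers by two thirds and the remaining LAMP reagents, including polymerase, by about 30%, without diluting nuclease, guide or reporter.

Revisit the cooler wells with template down to a few copies per microlitre. The winner repeatedly detects the lowest input in a set time while water stays negative. About 48 °C for 40 minutes is a reasonable expectation, though it rests on few targets. Lower temperatures may encourage mispriming, so check wine extracts and related yeasts against qPCR.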